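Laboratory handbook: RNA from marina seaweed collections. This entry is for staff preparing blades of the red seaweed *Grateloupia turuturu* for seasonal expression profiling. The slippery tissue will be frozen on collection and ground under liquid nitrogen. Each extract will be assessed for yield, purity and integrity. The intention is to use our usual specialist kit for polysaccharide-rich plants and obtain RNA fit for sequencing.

Specialist kits and CTAB are poor starting choices for the agar producers *Gelidium vagum* and *Gracilariopsis longissima*, where ordinary guanidine lysis and a silica column recover much more RNA. This collection is *Grateloupia turuturu*. In that species, standard columns fail to give intact RNA and the specialist kit succeeds, so the usual procedure stands.

1. Confirm the species on the collection label, because red seaweeds differ in which extraction suits them.
2. Keep the powder frozen until it meets the lysis buffer, since thawing lets RNases act.
3. Extract with the RNeasy PowerPlant kit according to its instructions. It supplies enough intact RNA from this alga. Some CTAB recipes also work, but there is no need to change.
4. Treat with DNase, as carried-over DNA can distort expression measurements.
5. Measure quantity and integrity, because a concentrated extract can still be degraded. A workable target is more than 1 µg of clean RNA with a 28S/18S ratio of 1.0 or higher.
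6. Send passing extracts for library preparation, and keep the same kit throughout the year so that seasons remain comparable.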